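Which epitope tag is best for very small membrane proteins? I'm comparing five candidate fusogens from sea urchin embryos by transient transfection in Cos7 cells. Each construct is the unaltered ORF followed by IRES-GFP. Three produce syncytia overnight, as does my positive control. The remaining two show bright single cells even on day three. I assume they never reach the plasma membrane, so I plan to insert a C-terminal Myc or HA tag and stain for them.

You don't yet know that those two fail to fuse cells. Find out by deleting the IRES-GFP and leaving the proteins untagged. A weak fusogen can work when expressed alone yet produce nothing visible with that cassette behind it. Bright cells and a long incubation don't exclude this, because GFP has its own translation start and isn't a measure of your protein. Adding Myc or HA could itself cause the mislocalization you expect to find.

Transfect the stripped-down and current plasmids on the same day, with empty vector and your positive control. Put a GFP plasmid in spare wells to check delivery. Fix matched sets at 18 and 48 hours, then look for syncytia with DAPI and phalloidin. Support for this effect is narrow, and nobody can promise that it applies to your proteins.

If fusion appears reproducibly, call them fusogens and note that detection depends on the construct. Otherwise, write "no detectable fusion under these conditions" and move on to expression and trafficking. Your three positives need recloning only if you want to rank them.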